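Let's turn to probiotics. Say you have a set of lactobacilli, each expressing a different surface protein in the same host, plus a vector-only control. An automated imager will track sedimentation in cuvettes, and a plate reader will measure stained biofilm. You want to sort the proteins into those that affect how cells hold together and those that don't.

Your second pile needs another test. We know of a Photobacterium damselae strain where adhesins slow the breakup of centrifuged pellets while sedimentation and staining look unchanged. Might lactobacilli do that too? You have to look.

So match the densities, spin, and roll the pellets undisturbed in their own liquid beside the control. Track that liquid's OD600 for two hours, aiming for gradual release from the control. Finally, mix thoroughly to verify equal totals. Whenever a protein repeatedly slows the rise, move it to your first pile and write "resists dispersal" beside it.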